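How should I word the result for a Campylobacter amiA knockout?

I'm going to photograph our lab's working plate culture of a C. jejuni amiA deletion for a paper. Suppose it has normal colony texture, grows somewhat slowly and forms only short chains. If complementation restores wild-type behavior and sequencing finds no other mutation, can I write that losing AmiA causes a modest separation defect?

You could write that AmiA is needed for normal separation, but "modest" would not follow. What you describe is how this mutant looks after repeated restreaking. In strain 81-176, fresh isolates are tacky and very slow, with chains running from short to very long, and about five passages leave a faster-growing culture without the longest chains. That comparison is visual, with no tally of chain lengths, but it should change which culture you photograph. The milder cultures show no suppressor on sequencing, and successful complementation says nothing about how bad the defect once was.

Trace your culture's transfer history and get the earliest stock. Grow it beside the working culture, wild type and complement on plates of the same age, then compare colony size, texture and longest chains, looking inside clumps too. A match is only informative when the stock really is minimally passaged, so try rebuilding the mutant if you have no such stock.

Expect fresh material to look worse. Write your severity sentence about that material, and show the working culture next to it, giving the passage history of each.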